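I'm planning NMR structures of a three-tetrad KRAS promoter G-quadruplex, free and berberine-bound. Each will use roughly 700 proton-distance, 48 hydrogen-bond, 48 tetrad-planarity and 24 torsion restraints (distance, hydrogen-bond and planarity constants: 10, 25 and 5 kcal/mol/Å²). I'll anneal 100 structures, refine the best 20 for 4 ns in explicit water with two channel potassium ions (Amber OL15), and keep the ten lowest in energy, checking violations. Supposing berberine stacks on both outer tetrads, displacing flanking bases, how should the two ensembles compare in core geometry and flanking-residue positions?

My first question is whether the planarity restraints really cancel between ensembles, since they could hide buckling that occurs in only one state. At 5 kcal/mol/Å², a 0.3 Å deviation costs roughly 0.5 kcal/mol per restraint, so collectively they can suppress subtle puckering. However, hydrogen bonding, stacking and potassium coordination already favour nearly flat tetrads, and berberine stacking should preserve that. Any imposed error is probably a few tenths of an ångström, far below the several ångströms a displaced base moves. Repeating the refinement without planarity restraints would check finer claims.

I also wonder about unequal information. Mobile flanks in the free DNA may give fewer, averaged NOEs, leaving their positions more dependent on the force field. That limits comparisons of ensemble spread, but lost flank-to-tetrad contacts and new berberine contacts should establish displacement directly.

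I therefore expect closely similar three-tetrad cores, superimposing to roughly 1 Å or better, with the main differences at both ends. Flanking bases that capped the free tetrads should move by several ångströms to accommodate berberine, probably lying beside or over it to form binding pockets. The plan supports that comparison, although small differences in tetrad flatness should not be interpreted.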